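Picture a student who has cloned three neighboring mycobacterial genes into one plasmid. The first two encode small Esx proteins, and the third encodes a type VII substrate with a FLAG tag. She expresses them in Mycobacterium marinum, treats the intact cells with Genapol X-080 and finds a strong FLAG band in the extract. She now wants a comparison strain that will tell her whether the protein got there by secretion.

Most of you would change the tyrosine in the secretion motif to alanine. But reaching the medium and becoming extractable by detergent can have different requirements. That mutant may release nothing and still give a full-strength extract band. If she calls that band background, she throws away essentially her whole signal.

Her better first choice is to remove the two upstream esx genes, which can empty both fractions while the substrate is still made. She leaves the promoter, the substrate's ribosome-binding site and its entire tagged coding region untouched.

For each strain, she then blots whole cells, medium, extract and the pellet left after extraction. She includes a lysis marker to reveal leakage, and probes PE_PGRS proteins to show that extraction and general export still work. The control passes when FLAG is readily seen in cells and missing from both medium and extract. It need not pile up inside.

This advice rests on just one substrate, and the mechanism is unknown. She should therefore check every fraction, and confirm exposure by staining intact bacteria.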